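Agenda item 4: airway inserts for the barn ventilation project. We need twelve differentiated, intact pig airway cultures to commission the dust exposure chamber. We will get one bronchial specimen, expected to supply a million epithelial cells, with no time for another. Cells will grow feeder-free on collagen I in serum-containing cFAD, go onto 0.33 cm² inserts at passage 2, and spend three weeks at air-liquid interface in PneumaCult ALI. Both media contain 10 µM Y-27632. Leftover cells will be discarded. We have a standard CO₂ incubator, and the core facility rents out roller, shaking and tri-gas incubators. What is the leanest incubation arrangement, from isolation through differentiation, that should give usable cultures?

Start with how many cells you need. Twelve inserts of 0.33 cm² total about 4 cm², so a generous seeding of 300,000 cells per cm² takes 1.2 million. Even if only a tenth of your isolate attaches and grows, four doublings will cover that, and five will allow for losses at passaging. That is a modest demand by passage 2 for basal cells, the airway's progenitors, growing on collagen with Y-27632.

The strongest argument for renting equipment concerns oxygen. A tri-gas incubator can lower it, which may reduce stress and extend the growth of primary cells. Having only one specimen makes that tempting. However, extra lifespan matters most over many doublings, and you need only a few, with no cell bank to build. Bronchial surface cells also normally live beside air, and Y-27632 already supports their survival and proliferation.

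Next, consider whether oxygen could run short. It diffuses through two millimetres of medium in tens of minutes, and ordinary shallow cultures generally grow well without mixing. Once the inserts are confluent and lifted to air, the liquid film above them is only tens of micrometres thick, so oxygen crosses in about a second or less. Rolling or shaking would add little, while routine feeding from below replaces nutrients.

Finally, the cells must switch from multiplying to differentiating. The change to PneumaCult ALI and exposure to air drive that switch, whereas low oxygen at this stage tends to hinder cilia formation. Three weeks is usually enough for a barrier, mucus and some cilia, and commissioning a chamber does not require maximal maturity.

Use your standard humidified incubator, static, at 37 °C and 5% CO₂ in air, from isolation through all three weeks of differentiation, and rent nothing. With so little expansion needed, I am fairly confident this will give twelve usable cultures.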